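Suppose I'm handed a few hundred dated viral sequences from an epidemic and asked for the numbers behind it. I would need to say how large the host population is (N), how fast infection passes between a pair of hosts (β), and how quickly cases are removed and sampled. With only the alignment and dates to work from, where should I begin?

Most people would run BEAST2's birth-death SIR model and trust it once it converged. But on idealized simulated data, v2.1.3 with default priors converges on roughly quintuple the real N and usually a tenth of β. Since that picture varies by lab, I'll try my setup on mock alignments whose parameters I know.

My default for those two will be approximate Bayesian computation: propose values, simulate trees, prune them to my sample size, and favor proposals that match my dated tree under a tree-shape kernel. I'll quote their intervals and let BEAST2 supply removal and sampling.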